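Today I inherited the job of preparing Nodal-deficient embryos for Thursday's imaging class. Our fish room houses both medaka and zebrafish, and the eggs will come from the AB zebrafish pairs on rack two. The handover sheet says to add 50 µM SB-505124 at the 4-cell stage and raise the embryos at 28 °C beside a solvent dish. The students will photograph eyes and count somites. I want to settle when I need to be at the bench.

I'll dose at the 4-cell stage, as written, which means being ready about an hour after fertilization. Early addition would worry me with medaka, which reportedly disintegrate when treated before the blastula stage and should instead get 7.5 µM once they reach it. But these eggs are zebrafish, and that restriction doesn't apply to them. Treatment with 50 µM during cleavage should give the familiar resemblance to Nodal mutants, including cyclopia and lost somites. I'll thaw the stock before the fish spawn and set up both dishes as usual.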